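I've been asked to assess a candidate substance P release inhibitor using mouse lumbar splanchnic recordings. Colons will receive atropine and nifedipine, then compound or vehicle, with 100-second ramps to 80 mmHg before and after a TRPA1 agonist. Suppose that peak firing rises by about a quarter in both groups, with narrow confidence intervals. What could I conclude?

The obvious worry is that muscle contractions would muddy the firing, but atropine and nifedipine suppress those.

The short ramps give me more pause, because blocking a pathway changes nothing if the test leaves it idle. On their own, these ramps show no detectable substance P component, probably because they finish too soon, and so a good release inhibitor can look useless.

That requires the peptide to be out of play, though, and here it isn't. A TRPA1 agonist raises brief-ramp firing by roughly 20–30% through NK1, the substance P receptor. The rise in my vehicle group would be just the response that a release inhibitor should prevent.

I'll therefore keep the standard ramps and compare the increase between groups. If it survives treatment intact, I'll report a real negative: at this concentration, the compound doesn't prevent TRPA1-evoked, peptide-dependent sensitisation.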